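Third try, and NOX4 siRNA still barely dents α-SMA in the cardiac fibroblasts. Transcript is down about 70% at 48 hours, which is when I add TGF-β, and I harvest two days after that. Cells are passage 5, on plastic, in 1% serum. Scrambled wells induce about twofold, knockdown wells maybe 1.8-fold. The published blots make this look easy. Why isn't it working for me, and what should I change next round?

Most likely your fibroblasts are already largely myofibroblasts. Five passages on plastic raises baseline α-SMA, and with only twofold induction, a blot can't reliably separate 1.8 from 2. Stain untreated cells for α-SMA: widespread stress fibres would confirm it. Switch to passage 1 or 2, ideally kept on collagen-coated gels of about 5 kPa from isolation. If you're stuck with these cells, try a few days in 1 µM A83-01, washed out thoroughly before stimulation.

The second suspect is that knockdown doesn't hold. TGF-β strongly induces NOX4, so 70% down beforehand could leave plenty afterwards. Measure NOX4 mRNA in stimulated wells at 24 hours and harvest, ideally with peroxide output, since many NOX4 antibodies are unreliable. If it rebounds, add TGF-β 24 hours after transfection or transfect twice, using two independent siRNAs at 10 to 25 nM.

Third, α-SMA protein turns over slowly and can hide an effect. Add qPCR for ACTA2, periostin and COL1A1 at 24 hours.

Next round, run early and current passages side by side, serum-starved overnight, with 2 to 5 ng/mL TGF-β1. Include an ALK5 inhibitor arm to show how much α-SMA is suppressible. If induction is strong and NOX4 stays down but α-SMA still rises, confirm with CRISPR and compare absolute peroxide output with controls. NOX1 can cover for NOX4 without its own expression rising, though this may not apply to cardiac fibroblasts. If peroxide stays high, check their shared subunit p22phox and try silencing both oxidases before accepting that NOX4 contributes little in your cells.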